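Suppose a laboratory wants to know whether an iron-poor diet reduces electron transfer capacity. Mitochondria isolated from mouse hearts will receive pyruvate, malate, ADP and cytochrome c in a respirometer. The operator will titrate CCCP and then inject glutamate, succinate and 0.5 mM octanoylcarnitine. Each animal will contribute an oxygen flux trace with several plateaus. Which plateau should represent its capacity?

A value taken hastily at the end of the CCCP titration would miss the contribution of succinate. At that stage, pyruvate and malate supply electrons through NADH, and that supply can limit the rate. Capacity on the combined substrates must be read later in the run.

Reading the very last plateau is a problem in certain preparations. In permeabilized human platelets and peripheral blood mononuclear cells, octanoylcarnitine injected after uncoupling may depress flux and make capacity look too small. With those cells, the injection is normally omitted and fatty acid oxidation is measured in a separate, ADP-stimulated chamber.

The material here is mouse heart mitochondria, for which the late injection remains appropriate. Once they are uncoupled on NADH-linked substrates plus succinate, octanoylcarnitine gives no further stimulation and is not known to inhibit them. A level trace across the last injection is therefore expected.

The laboratory should run the sequence as planned, normalize the final stable flux to mitochondrial protein, and compare that value between the diets.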